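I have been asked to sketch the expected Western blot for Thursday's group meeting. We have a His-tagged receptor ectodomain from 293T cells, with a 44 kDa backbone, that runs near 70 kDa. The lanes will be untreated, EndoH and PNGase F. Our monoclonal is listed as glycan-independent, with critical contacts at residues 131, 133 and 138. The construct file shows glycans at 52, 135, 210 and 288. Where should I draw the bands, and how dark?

My instinct is to make the PNGase F band darkest, but glycan 135 sits between the contacts. Digestion will turn that asparagine into aspartate, and glycan independence says nothing about tolerating a new charge. I'll draw a dashed outline at 44 kDa, labelled "protein present, possibly undetected." EndoH keeps the asparagine, so that lane may well stay visible. Precedent is slim and the mechanism unconfirmed, so I'll request Coomassie staining and a duplicate His blot. If both show protein where our monoclonal shows none, we have lost recognition.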